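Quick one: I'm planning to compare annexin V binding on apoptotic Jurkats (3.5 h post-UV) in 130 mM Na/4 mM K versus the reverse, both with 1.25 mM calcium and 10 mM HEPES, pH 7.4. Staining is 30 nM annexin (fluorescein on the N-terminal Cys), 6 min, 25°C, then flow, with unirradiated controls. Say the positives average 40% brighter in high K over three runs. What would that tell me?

It would tell you that apoptotic cells bind more annexin in high K, roughly 40% more under your staining conditions. That fits depolarization favouring binding, assuming these cells still hold some membrane potential in the Na buffer.

Could depolarization just make the fluorescein brighter? For that, the dye would need to sense the field across the bilayer or see a different pH. Yours is tethered to a protein on the outer surface, in the aqueous phase, whereas nearly all the voltage drop is inside the membrane. Fluorescein has a pKa near 6.4, so it is already about 90% in its bright form at pH 7.4, and both buffers hold that pH. Even complete deprotonation would add only around 10%, and Na and K don't appreciably quench it. You can read brightness as bound protein.

Calcium and ionic strength, the main buffer influences on annexin binding, are matched too. Both samples come from the same UV treatment, and six minutes is short beside 3.5 hours of apoptosis, so stronger binding to already exposed phosphatidylserine is more likely than a large burst of new exposure. The unirradiated cells should stay mostly negative in both buffers.

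I'd report it as increased annexin binding in depolarizing buffer. If you later want to attribute it to voltage specifically, add valinomycin in the low-K buffer, which should hyperpolarize the cells and push binding down.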